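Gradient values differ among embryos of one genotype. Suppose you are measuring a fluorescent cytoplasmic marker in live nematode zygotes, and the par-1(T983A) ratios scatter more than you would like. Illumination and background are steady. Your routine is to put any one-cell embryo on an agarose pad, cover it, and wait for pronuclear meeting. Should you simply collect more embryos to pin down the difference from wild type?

A larger sample will not remove a shift associated with preparation. This mutant can give variable results on compressing mounts, with no fixed size or direction to correct for, and treating wild type alike is no assurance of cancellation.

Split each genotype into embryos mounted before pronuclear migration and embryos mounted during it. Put some of each on ordinary pads and some between spacers thicker than the embryo. At pronuclear meeting, compare both the average gradient and its spread.

If the early groups stand apart, start by trying late mounting for all genotypes. Inspect each zygote in transmitted light directly after covering it, before looking at the marker. Retain it only if the maternal pronucleus is on its way to the paternal one or has just met it. The mere presence of two pronuclei does not pass. Never leave rejected embryos to mature for later use.

Expect mutant gradients to remain below wild type, and exclude mitotic embryos, in which they fall further. If late embryos still differ between pads and spacers, try spacers for the experiment.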